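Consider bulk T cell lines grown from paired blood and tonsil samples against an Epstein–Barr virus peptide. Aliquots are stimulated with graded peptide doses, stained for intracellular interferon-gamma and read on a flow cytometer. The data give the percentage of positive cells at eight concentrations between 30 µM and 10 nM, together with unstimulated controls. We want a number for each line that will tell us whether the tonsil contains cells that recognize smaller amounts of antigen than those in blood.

The cytometer counts responding cells regardless of clone, so contributions add. Let a fraction f of the specific cells have midpoint Ks, and the remainder a much larger midpoint Kb. With unit slopes, the fractional response at dose C is

R(C) = f × C/(C + Ks) + (1 − f) × C/(C + Kb).

Near the overall midpoint, the sensitive term has saturated at f. Setting R = 0.5 gives EC50 ≈ (1 − 2f) × Kb for small f. A minority therefore barely moves it.

Now take a detection threshold t smaller than f. At such low doses the second term is negligible, so the threshold is crossed at C ≈ Ks × t/(f − t). Without the minority, it is crossed at Kb × t/(1 − t).

Suppose f = 0.08, Ks = 2 nM and Kb = 2 µM. The EC50 slips from 2 to about 1.7 µM, whereas the dose giving 4% of maximum drops from roughly 80 nM to 2 nM. The threshold crossing is thus the quantity to measure.

1. Use equally expanded lines with similar frequencies of specific cells.
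2. Continue the dilutions to about 10 pM, and further if responses persist.
3. Acquire enough events to resolve a few percent of the maximum, with duplicates and several unstimulated tubes.
4. Specify in advance that the endpoint is the lowest dose reaching twice background before subtraction. Require a clear excess of events and positivity at the doses above it.
5. Compare log endpoints with a signed-rank test, since the tissues are paired. Give lines positive at the floor the same value, and keep EC50 secondary.
6. Check backgrounds and replot each curve as a fraction of its maximum. Low-dose signal is proportional to response size times C, so twice as many responders alone would halve the endpoint. A true tail remains after scaling.

The algebra is firmer than the experimental support, which is slight. Inspect the raw curves and confirm any tail in a repeat run.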